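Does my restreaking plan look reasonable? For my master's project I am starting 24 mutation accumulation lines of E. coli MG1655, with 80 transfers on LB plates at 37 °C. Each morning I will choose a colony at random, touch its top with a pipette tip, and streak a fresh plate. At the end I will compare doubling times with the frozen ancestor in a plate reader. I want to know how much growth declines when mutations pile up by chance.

Change one thing before you start: suspend the whole colony and streak from the mixture.

Your tip collects cells from one small patch, and patches differ. The hungry center probably rewards stress survival, whereas the expanding edge rewards speed. Touch the center 80 times and you apply the same selection 80 times, so expect slower, tougher lines and an exaggerated decline. Switching to the edge would understate the decline instead.

Here is what I would do each day.

1. Put a dot on the plate before streaking, and next morning use the isolated colony closest to it.
2. Always at the same age, scoop up that colony right out to its rim, leaving the neighbors untouched.
3. Vortex it in 1 mL of sterile phosphate-buffered saline until the clumps are gone, so that any living cell could found the next colony.
4. Streak straight away. Try several dilutions beforehand to find one giving well-spaced colonies.
5. Every so often, plate dilutions to get the viable count per colony, N. Each transfer represents about log₂N generations, or roughly 27 for 10⁸ cells.

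Report your decline per generation. Younger colonies have been through fewer doublings, so they can lose less per transfer with no difference in selection.

You will still have some selection, since quick mutants multiply more within each colony. You can gauge it by simulating growth to your N, drawing one founder, and repeating 80 times, with mutational effects on growth turned on and then off. Check the mean fitness, the variance among lines and the share of lines above the ancestor against your results. Report all the mutation rates and beneficial fractions that fit, and sequence to count the mutations.

The evidence for the center and edge difference is narrow, and its genetic basis is unknown. If you have spare plates, run both kinds of picking alongside and compare growth and heat survival.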